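## Extract selenite depends on the wash

In marine phytoplankton grown with selenite, repeated isotonic washing strongly lowers the selenite in cell extracts, and adding phosphate lowers it further. Organic selenium stays largely stable. Reporting extract selenite simply as "intracellular" therefore misleads, because both its amount and the organic share depend on the wash.

The removed selenite is likely external, from trapped medium and cell surfaces. Displacement from surfaces by phosphate is an untested explanation, and phosphate could instead draw selenite out of intact cells.

## Centrifuge and wash three times with phosphate

To lower selenite background while largely preserving organic selenium:

1. Harvest at 5,700 × g for 20 minutes at 4 °C. Avoid GF/C glass-fiber filters, which leave more selenite, sometimes several times more, despite further washing.
2. Resuspend in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5.
3. Spin at 3,800 × g for 10 minutes at 4 °C and discard the supernatant.
4. Repeat for three washes in total.

Check the extract's selenite peak by standard addition and report it as putative, wash-resistant selenite. If internal selenite or the organic share matters, also report values from plain-washed cells, since neither wash establishes location.

## Check other cultures

The effect is established for *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* in stationary phase at 100 µg Se/L, far above ocean levels.

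For other species or conditions, split one culture and wash triplicate pellets three times with or without phosphate, matching pH, osmolality, timing and extraction. Include a cell-free medium blank and measure extract peaks per recovered cell. If phosphate lowers only selenite, adopt it for organic selenium work, although this result does not locate the selenite. If organic peaks fall too, suspect leakage and omit phosphate. If selenite is unchanged, keep plain washes, but both treatments may have left external selenite.

## When plain washes are right

Plain washes suffice for absolute amounts of organic species that separate well from selenite. Omit phosphate when estimating a grazer's dose, where surface and internal selenium both count, or when measuring phosphorus in the same pellet, which phosphate would contaminate.

When selenite background interferes with studying organic selenium, centrifuge and wash three times with isotonic saline containing 25 mM phosphate.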